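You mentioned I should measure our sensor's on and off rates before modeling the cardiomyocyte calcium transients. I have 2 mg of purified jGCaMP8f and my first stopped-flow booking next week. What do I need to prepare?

Your 2 mg is plenty, giving about 40 mL at 1 µM.

1. Make 30 mM MOPS, 100 mM KCl and 1 mM free magnesium, pH 7.2 at 37 °C. Exchange the protein into it and spin out aggregates. Keep magnesium in both syringes, allowing for chelation. It can raise the sensor's baseline and alter affinity and kinetics, so avoid magnesium-free constants in your model.
2. For off rates, prepare 1 µM sensor with 10 µM free calcium to mix against 10 mM EGTA.
3. For on rates, prepare sensor in 50 µM BAPTA and millimolar calcium/BAPTA mixtures giving about 0.1 to 5 µM free after mixing. EGTA buffers too slowly here.
4. Arrange 37 °C, 480 nm excitation and a 510 nm longpass filter.
5. Plan five shots per condition, plus zero-calcium and saturated endpoints.

Ask about dead time, because 1 to 2 ms can hide much of jGCaMP8f's rise. If it does, measure cooler and extrapolate.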